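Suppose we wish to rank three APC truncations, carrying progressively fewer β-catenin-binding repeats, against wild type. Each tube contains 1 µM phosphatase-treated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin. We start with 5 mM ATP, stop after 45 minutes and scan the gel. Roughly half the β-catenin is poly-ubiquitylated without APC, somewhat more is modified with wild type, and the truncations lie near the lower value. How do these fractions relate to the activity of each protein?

The telling detail is that half the substrate is converted with no APC present. Let f be poly-ubiquitylated β-catenin divided by total β-catenin. Since f cannot exceed one, f(wild type)/f(no APC) cannot exceed two, however active APC is.

To see the way out, take a simplified model in which phosphorylation, with rate constant k, limits ubiquitylation. Then f = 1 − exp(−kt). APC raises k, but when AXIN1-bound kinases already make kt large, further increases yield diminishing gains. When kt is small, f is approximately kt, and differences in rate appear in proportion. We should therefore slow phosphorylation in every tube being compared. Partial GSK3 inhibition does so, and it suppresses the reaction more without APC than with it. The procedure follows.

1. Keep the mixture, and add 0 to 20 µM CHIR-99021, with matched DMSO, to wild-type and no-APC tubes before the ATP. Sample at 15, 30 and 60 minutes.
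2. Measure f in the β-catenin channel, counting everything above the mono- and di-ubiquitylated background, because APC shortens chains while modifying more molecules.
3. Select the condition that maximizes f(wild type)/f(no APC) with a measurable denominator and substrate left. Try 5 µM and 30 minutes first, where the ratio can reach about six.
4. Run all proteins and the no-APC reference at that dose in three independent experiments. Subtracting the baseline and scaling to wild type gives activity = [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].
5. Verify the order at 60 minutes and against a phosphodegron immunoblot.

Because the inhibitor competes with ATP, low-micromolar doses leave the reaction running at 5 mM ATP. A true negative control therefore requires kinase-dead GSK3β or omission of the AXIN1-kinase complex. The model does not predict the best dose, and evidence for 5 µM is limited, so trust your titration and repeat it whenever ATP or kinase levels change.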